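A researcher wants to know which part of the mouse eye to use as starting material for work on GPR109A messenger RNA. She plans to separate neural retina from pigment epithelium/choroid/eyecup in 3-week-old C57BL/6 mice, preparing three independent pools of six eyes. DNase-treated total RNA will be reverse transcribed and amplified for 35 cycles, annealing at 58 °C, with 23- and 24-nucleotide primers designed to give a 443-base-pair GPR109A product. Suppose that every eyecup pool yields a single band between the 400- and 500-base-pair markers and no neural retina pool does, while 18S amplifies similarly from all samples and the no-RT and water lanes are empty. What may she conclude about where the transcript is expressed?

Similar 18S amplification shows that both tissues gave usable cDNA, so the blank retinal lanes are not failed preparations. The empty no-RT and water lanes exclude genomic DNA and reagent contamination, and three independent pools show that the difference is reproducible.

Could the band be an unrelated product? Both primers would have to bind another transcript, facing each other, at a spacing that happened to fall in the expected 100-base-pair window. With primers of 23 and 24 nucleotides annealing at 58 °C, and a single clean band each time, that coincidence is too unlikely to alter the interpretation.

The resolution is that of the dissection, so the result locates the message to a tissue fraction without identifying the cell type within it. She may conclude that GPR109A mRNA is expressed in the pigment epithelium/choroid/eyecup of these mice and is undetectable in neural retina under these conditions. The eyecup fraction is the starting material to use.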